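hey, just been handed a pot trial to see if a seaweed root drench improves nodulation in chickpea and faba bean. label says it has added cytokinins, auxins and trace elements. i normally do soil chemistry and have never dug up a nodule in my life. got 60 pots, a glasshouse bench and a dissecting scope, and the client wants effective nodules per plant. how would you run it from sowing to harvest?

I'd include uninoculated controls, because cytokinins and auxins can produce nodule-like swellings without bacteria. In chickpea, cytokinin-induced ones can be pink inside and could falsely flatter the product, though your drench may be too dilute to cause them.

1. Give each crop 30 pots: no drench, label rate and double rate, each with and without inoculant, in five randomised blocks.
2. Fill 3 to 4 litre pots with sterilised sand and vermiculite. Field soil is more realistic, but native rhizobia can nodulate your controls.
3. Sow three surface-sterilised seeds and thin to one. Each crop needs its own inoculant. Handle uninoculated pots first and avoid splash.
4. Grow at 18 to 24 °C with nitrogen-free feed containing trace elements, and drench on the label schedule. Analyse the product for nitrogen, which can suppress nodulation.
5. At six to seven weeks, soak the roots out and wash over a 1 mm sieve, since pulling strips nodules. Practise on spare plants.
6. Count all nodules and halve 20 at random per plant under the scope. Pink or red normally suggests activity, while white or green suggests none, but don't rely on colour alone in drenched chickpea.
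7. Have a microbiology lab section or culture a random sample of pink ones from each treatment, especially if drenched, uninoculated roots carry lumps. With toluidine blue, infected sections show large central cells with dark purple contents.
8. Dry shoots at 65 °C, weigh them and measure total N.

Report effective nodules as total count times the fraction that is pink and infected, worked out separately for each treatment, and claim better fixation only if shoot N supports it.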